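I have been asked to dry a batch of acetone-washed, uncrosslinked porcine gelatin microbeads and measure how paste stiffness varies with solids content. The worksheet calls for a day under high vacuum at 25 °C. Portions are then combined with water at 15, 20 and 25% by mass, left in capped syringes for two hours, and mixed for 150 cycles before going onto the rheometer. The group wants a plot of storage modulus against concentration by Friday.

My first question is whether the drying step could distort the plot. High vacuum can leave gelatin beads slow to wet, even at room temperature. That matters when mixing starts as soon as powder meets water, because the strokes can run out while the surfaces are still becoming able to stick. For that sort of job I would air-dry them.

Here, though, every portion sits in water for two hours before the first stroke. An hour is enough to remove the stiffness penalty, so these beads will already be hydrated when I shear them. I have no reason to change the drying or to add a drying comparison.

I will use the vacuum as written, confirm that the mass is stable, and prepare three syringes per concentration. All will come from the same batch so that bead size matches. I will expel trapped air and count the cycles carefully, since both affect stiffness. Then I will measure at 25 °C, 1 Hz and 0.5% strain, and plot the means with their spread.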